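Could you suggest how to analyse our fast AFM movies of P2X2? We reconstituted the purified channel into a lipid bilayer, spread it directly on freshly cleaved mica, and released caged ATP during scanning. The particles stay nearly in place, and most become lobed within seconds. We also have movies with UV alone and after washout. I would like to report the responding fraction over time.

Go ahead with the movies you have. Response timing becomes suspect when receptors are stuck to a strongly adhesive coating such as polylysine, which can make them seem sluggish or insensitive. Yours sit in a bilayer on uncoated mica, so there is no reason to change the support.

Set time zero at uncaging, fix one criterion for a lobed particle, and divide the lobed count by all scorable receptors in each frame. Plot that fraction for each preparation. Confirm that UV alone does nothing and washout reverses the change, then report the curve with your frame interval.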